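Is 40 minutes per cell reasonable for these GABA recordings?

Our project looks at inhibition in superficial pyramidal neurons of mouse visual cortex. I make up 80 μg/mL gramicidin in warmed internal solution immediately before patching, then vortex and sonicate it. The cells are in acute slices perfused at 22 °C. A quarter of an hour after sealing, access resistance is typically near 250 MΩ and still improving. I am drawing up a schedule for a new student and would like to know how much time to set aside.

Your slices sit at 22 °C, and that settles it in favor of the ordinary wait. Abandoning anything over 100 MΩ at 10 minutes makes sense when the same fresh mixture is used in the warm cortex of a living mouse, where slower patches reportedly lead nowhere. Your pipette tip quickly cools to bath temperature, and pore formation may well take longer there. Budget the 40 minutes, with room to reach 60. Have the student check access every minute or so and collect data once it is low and steady.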